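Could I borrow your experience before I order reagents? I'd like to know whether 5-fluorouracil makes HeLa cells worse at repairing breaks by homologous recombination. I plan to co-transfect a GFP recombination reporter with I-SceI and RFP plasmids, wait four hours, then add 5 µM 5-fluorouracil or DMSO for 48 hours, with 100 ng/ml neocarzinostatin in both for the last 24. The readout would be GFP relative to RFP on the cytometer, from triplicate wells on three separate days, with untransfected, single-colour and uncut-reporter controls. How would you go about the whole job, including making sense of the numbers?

If I imagine this giving a false repair defect despite clean controls, my first suspect is expression. RFP needs only to be made, whereas GFP must wait for I-SceI production, cutting and repair. Because 5-fluorouracil enters RNA, it could penalise the later signal more. However, it arrives before most of either protein is made, and 5 µM is a moderate dose, so RFP should absorb much of this. Faking a twofold drop would take a large selective loss, which I think unlikely when scoring positive cells.

Could the cell cycle mislead me? A G1 arrest would lower recombination, but HeLa cells have little functional p53 and should mainly accumulate in S phase, where recombination is available. Neocarzinostatin could kill treated cells preferentially, but that would bias the ratio only if GFP-positive cells fared differently from other transfected cells.

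I would go ahead. Keep plasmid ratios and DMSO constant, use freshly thawed, light-protected neocarzinostatin, and collect roughly 10,000 live, single, RFP-positive cells per well. Calculate the percentage that are GFP-positive, subtract the uncut background, average the wells, and compare treated with DMSO as three paired daily log ratios. I would also check DNA content and run intact GFP plus RFP under both treatments to size any expression bias. A consistent fall beyond that bias means 5-fluorouracil reduces recombination of this reporter in neocarzinostatin-treated cells. The GFP reports I-SceI breaks, and it won't tell you whether nucleotide shortage or loss of repair proteins is responsible.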